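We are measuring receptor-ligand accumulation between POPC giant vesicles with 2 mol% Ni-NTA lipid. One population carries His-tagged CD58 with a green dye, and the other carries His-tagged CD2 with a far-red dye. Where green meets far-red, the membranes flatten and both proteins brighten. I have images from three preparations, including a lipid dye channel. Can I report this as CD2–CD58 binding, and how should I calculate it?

The standard approach credits contact enrichment to the receptor and its ligand, and its weakness is that it overstates binding when either protein sticks to itself. That can happen on these vesicles with refolded, dye-labeled class I peptide-MHC or with PD-L1. Your proteins are CD2 and CD58, which do not accumulate on their own in this system, so the standard reading holds.

Select contacts between a green and a far-red vesicle. In each protein channel, subtract background and measure the mean intensity at the contact and on each vesicle's free membrane, away from any neighbors. Then calculate R = I(contact) / [I(free A) + I(free B)]. Since each protein sits on one vesicle, one term in the denominator will be close to zero. A value of 1 means no accumulation.

Apply the same calculation to the lipid channel, which should come out near 1. Average within each preparation and present the three means with their spread. You can report protein values clearly above 1 as accumulation driven by CD2–CD58 binding.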